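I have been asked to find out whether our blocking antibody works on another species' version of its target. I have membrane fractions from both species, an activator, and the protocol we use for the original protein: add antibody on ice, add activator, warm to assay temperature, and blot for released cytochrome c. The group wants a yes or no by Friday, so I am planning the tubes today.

What would a "no" mean under that protocol? The epitope might be missing, or the ortholog might just bind slowly in the cold, perhaps because a loop has to shift. Once I add activator, free target can change shape and release cytochrome c for good. Both possibilities give me the same blot, and my positive control passes either way.

So the warmth has to come before the activator. I'll split each species between ice and assay temperature, trying 0.1 mg/mL antibody for 30 minutes, and activate afterward. That dose and time are only a first guess.

Could warming itself spoil things? I'll carry equally warmed tubes without activator, with and without antibody. If the membranes deteriorate, I can't use this approach.

The evidence for warming comes from very little beyond one antibody, so I want to see binding directly. I'll run a native gel after each pre-incubation and look for shift and protection increasing together. For partial protection, I'll extend the time until the shift stops growing, then increase the dose.

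Friday's answer will specify the temperature. If all I have is a cold negative, I'll call it inconclusive.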